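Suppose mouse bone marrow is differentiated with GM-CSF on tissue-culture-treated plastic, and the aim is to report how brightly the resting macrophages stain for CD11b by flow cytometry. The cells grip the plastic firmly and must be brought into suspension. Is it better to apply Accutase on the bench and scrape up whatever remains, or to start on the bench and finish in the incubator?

Start from what the cytometer sees. It records antibody bound after detachment, so the signal reflects both the cultured cell and anything the harvest did to it. A suitable harvest must therefore be judged by its effect on staining.

An enzyme-free harvest supplies a comparison. Against it, Accutase for 5 minutes at room temperature plus 10 minutes at 37°C shifts CD11b somewhat. That effect belongs to the warmer, longer incubation as a whole. Ten minutes entirely at room temperature gives intensity comparable to an EDTA harvest. It follows that you should digest for exactly that time on the bench, then gently scrape off the remainder.

Agreement for one marker does not imply agreement for another, and F4/80 still differs moderately. So give a parallel dish EDTA for 15 minutes on ice, scrape it, and compare every quantified marker within matched live-cell gates. A gap beyond replicate variation establishes harvest dependence without identifying the correct value, since EDTA leaves only about 70% of cells alive.

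Choose the bench digestion, check its yield and viability, and confirm against EDTA.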